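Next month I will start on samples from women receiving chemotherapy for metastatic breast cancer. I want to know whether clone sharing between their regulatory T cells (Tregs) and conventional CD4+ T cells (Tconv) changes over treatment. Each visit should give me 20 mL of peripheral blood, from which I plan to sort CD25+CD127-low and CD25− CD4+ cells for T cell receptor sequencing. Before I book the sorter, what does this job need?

The diagnosis makes me think of the trouble with CD25+CD127+ cells. Inside breast tumors, they can have the gene expression of activated Tregs and carry some of the same clones. If someone calls them conventional because they have CD127, the measured Treg–Tconv overlap can go up. With tumor tissue, I would collect them as a third population and calculate overlap with them separate and then pooled.

But I am sorting blood, where these standard gates separate Tregs from Tconv cleanly. My Treg gate requires low CD127, and my Tconv gate requires the absence of CD25, so a double-positive cell enters neither tube. Whatever such cells are, they won't contribute to my score. The usual two-way sort is right.

My steps will be these:

1. I will isolate mononuclear cells the same way at every visit and stain for viability, CD3, CD4, CD25 and CD127.
2. I will gate live, single CD3+CD4+ cells and set the boundaries with fluorescence-minus-one controls, keeping the settings consistent between visits.
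3. I will sort CD25+CD127-low Tregs and CD25− Tconv, record the counts, and rerun a little of each to check purity.
4. I will prepare and sequence the libraries with one protocol and use one clonotype definition throughout.
5. I will subsample each subset to a common depth across visits, since deeper sampling finds more shared clones.
6. For each visit, I will divide the number of clonotypes found in both tubes by the number found in either, and then compare each woman's later values with her first.

That will tell me how sharing changes in the circulation, which is what I want to know. I am booking the sorter for two populations per sample.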